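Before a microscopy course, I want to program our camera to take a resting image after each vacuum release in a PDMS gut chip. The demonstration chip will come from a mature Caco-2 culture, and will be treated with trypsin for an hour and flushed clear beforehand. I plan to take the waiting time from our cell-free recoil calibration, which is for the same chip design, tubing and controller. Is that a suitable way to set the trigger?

A recoil curve arises as the stretched PDMS springs back and air returns through the lines, with any attached tissue adding its own lag. Mature Caco-2 can extend the time constant by roughly 50%, so a trigger set from an empty chip could fire early on a living culture. Not every lab sees the same effect, and with cells present you would check it by timing releases before and after stripping.

Your chip will already have been trypsinized and flushed. The lag disappears with the layer, and your design and pneumatics match the calibration, so the cell-free value applies.

Take its time constant τc and choose the fraction f of the initial strain that you can tolerate in the picture. The required wait is t = τc·ln(1/f). Three time constants leave about 5% of the strain, and five leave less than 1%. Focus on the relaxed membrane, set the trigger to five times your calibrated τc, and go ahead with the demonstration.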